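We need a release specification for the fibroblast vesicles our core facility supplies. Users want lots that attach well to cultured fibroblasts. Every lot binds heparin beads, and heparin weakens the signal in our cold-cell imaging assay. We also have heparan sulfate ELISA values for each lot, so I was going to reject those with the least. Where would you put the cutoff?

Hold off, because you could discard your best lots. Heparan sulfate on vesicles or recipient fibroblasts can roughly halve attachment, even when heparin competes.

Split several labeled lots into mock and heparinase I/III portions (0.6/0.3 milliunits/mL, overnight, room temperature). Repurify, confirm removal and unchanged brightness, match counts, and bind at 4°C. Crucially, calibrate imaging on digested material so that a fivefold increase remains measurable. If digested/mock ratios consistently exceed one, abandon the minimum and release lots on measured binding. Published experience is mixed, so verify this with your users' cells.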